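Dear colleague,

Under the microscope, a drug-arrested Leishmania cell can glow green and shut out a death stain, although its culture may never regrow during weeks of watching. Those signs require only retained protein and a sound membrane. Why some lines recover and others don't remains unknown.

Think also of young liver flukes, which certain drugs paralyse for days without killing. Anyone equating stillness with death gives the drug too much credit. In each, the observation demands less than the conclusion does. Now to your plan.

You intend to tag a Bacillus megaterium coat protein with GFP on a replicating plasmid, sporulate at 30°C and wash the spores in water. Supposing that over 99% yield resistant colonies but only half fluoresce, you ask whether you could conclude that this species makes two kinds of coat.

You couldn't yet. Resistance, like dye exclusion, is the undemanding test. Fluorescence further requires the mother cell to make the fusion and the coat to keep it. By assuming that all carriers can be labelled, you risk presenting a construct's failures as biological diversity.

With exosporium proteins in one Bacillus species, plasmids leave dark spores despite such retention, possibly through variable copy number, whereas single-copy integration is dimmer but labels over 90%. I can only suspect this in your system. Integrate one copy at a neutral locus under its native promoter, select a few hundred spores in brightfield, and score them against an untagged control in independent preparations. If the plasmid created your second class, that class should largely disappear.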